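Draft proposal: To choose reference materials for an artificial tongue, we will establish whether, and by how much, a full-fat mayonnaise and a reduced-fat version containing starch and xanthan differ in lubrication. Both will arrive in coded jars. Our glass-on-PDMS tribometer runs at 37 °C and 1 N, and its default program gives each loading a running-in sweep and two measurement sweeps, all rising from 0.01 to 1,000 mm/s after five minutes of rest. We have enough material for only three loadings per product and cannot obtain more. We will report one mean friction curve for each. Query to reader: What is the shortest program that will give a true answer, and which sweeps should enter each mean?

The scarce resource is the loading, so each product has three independent replicates however many sweeps are run. Repeated sweeps improve a mean only if they measure the same material in the same state. That holds for a stable oil, but mayonnaise is a structured emulsion, and the default running-in sweep takes it to 1,000 mm/s under load before any retained measurement begins.

Such treatment can coalesce droplets, coat the hydrophobic PDMS with oil and break up swollen starch. Five minutes of rest may restore the xanthan network, but it cannot re-emulsify oil. Later sweeps therefore risk comparing two worked residues, whose difference could be smaller or larger than that between the products. The first rising sweep reaches each speed without previous exposure to a higher one, and best represents food entering the mouth.

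Running-in does have a purpose, since new PDMS can change during early sliding. That conditioning can be done beforehand with aqueous glycerol, which washes off and consumes no sample. Oil retained by PDMS could carry over between products, so each loading needs its own specimen.

The remaining settings can stand. Five minutes should warm a thin layer to 37 °C, drying is limited in a single sweep, and the common load and coded jars keep the comparison fair. Three replicates will resolve only differences that are large relative to loading scatter, but extra sweeps cannot remove that limit.

Run one rising sweep per fresh loading after the five-minute rest, and average the three first sweeps for each product, showing their spread. Use a new PDMS specimen each time, run in with aqueous glycerol, rinsed and dried before loading. Irreversible shear damage is a likely but unproven risk for these products, and confidence is fairly high that first sweeps give the relevant comparison.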